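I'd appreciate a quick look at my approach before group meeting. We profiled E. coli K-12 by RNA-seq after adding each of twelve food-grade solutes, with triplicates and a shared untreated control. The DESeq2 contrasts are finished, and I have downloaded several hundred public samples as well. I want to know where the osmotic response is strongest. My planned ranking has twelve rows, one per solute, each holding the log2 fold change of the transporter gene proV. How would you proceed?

Sort the twelve solutes by their ordinary proV log2 fold changes, and show confidence intervals so that close values are not overinterpreted.

Extra correction matters when different genes compete in one ranking. Habitually variable genes then tend to outrank constrained ones, and public samples let you estimate that plasticity and regress it out. Every row in your table is the same gene, so its plasticity is identical throughout and cannot favor any solute. You can leave the public data aside and present the ranking you planned.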